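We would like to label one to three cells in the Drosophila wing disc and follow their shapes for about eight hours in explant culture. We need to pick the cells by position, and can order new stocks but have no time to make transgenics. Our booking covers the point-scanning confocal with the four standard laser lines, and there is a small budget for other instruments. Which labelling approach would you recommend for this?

I would photoconvert with your 405 nm laser, using UAS-Kaede from Bloomington crossed to nub-Gal4 for the pouch. The red protein fills the cell and should last eight hours.

Keep larvae dark and mount discs apical side towards the coverslip. With a 40x or 63x objective, give brief, low-power pulses inside one cell, checking a stack between them. Conversion extends above and below focus, but largely along these columnar cells, so one to three is realistic with practice. Image at 561 nm every 10 minutes, in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone.

If too many neighbours convert, induce sparse Kaede flip-out clones and convert a well-placed cell. For fine protrusions, membrane-GFP clones are better, though you must screen discs for position. Neither requires another instrument. If you can get a Dendra2 stock, fast simultaneous scanning with weak blue and roughly 500-fold stronger red light at about NA 1.3 (primed conversion) may also spare neighbours, by confining conversion in depth. Test it on spare discs first.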